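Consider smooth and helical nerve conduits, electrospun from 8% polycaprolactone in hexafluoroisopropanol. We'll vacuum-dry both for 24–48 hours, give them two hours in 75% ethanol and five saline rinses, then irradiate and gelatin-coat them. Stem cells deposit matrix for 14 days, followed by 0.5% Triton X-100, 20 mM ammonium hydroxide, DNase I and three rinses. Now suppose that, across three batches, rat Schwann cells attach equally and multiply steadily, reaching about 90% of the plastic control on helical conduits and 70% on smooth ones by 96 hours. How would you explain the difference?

We would conclude that the helical conduits, with the matrix deposited on them, support faster Schwann cell expansion. Attachment was equal, so the gap arose during growth. The helical conduits end with about 1.3 times as many cells, or roughly a third of an extra doubling over four days.

We might wonder whether leftover solvent or detergent is holding back the smooth group. That would require a harmful amount to persist preferentially in those conduits. Yet hexafluoroisopropanol is volatile and water-miscible, and both types undergo vacuum drying, washing and two weeks in medium. Both also receive the same detergent treatment and rinses, and equal attachment followed by steady multiplication argues against toxic carryover.

We therefore attribute the advantage to the helical architecture. It can guide cell alignment and spreading, offer more usable surface, and shape the amount and organisation of matrix that the stem cells leave behind. This comparison measures those contributions together: both conduits support growth, and the helical one supports it better.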